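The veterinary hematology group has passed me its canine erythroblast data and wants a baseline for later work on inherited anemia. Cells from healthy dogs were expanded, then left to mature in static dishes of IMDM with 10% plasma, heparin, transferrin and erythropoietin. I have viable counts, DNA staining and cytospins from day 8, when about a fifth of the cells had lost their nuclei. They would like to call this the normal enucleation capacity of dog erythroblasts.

I cannot call it capacity when every dish used one base. IMDM does not match blood's salts and nutrients, and in human cultures it can limit maturation even with 10% plasma. Moving human erythroblasts into human plasma-like medium (HPLM) tends to give more cells and about double the day 8 enucleation. The support is thin even for humans, and I don't know that it transfers to dogs.

So I will divide cells from at least three dogs between the two bases, matching density and feeding both on days 3 and 6. Both get the supplements sufficient for human cells in HPLM: 2% serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. Their original recipe can run alongside.

My day 8 endpoint will be viable cells times enucleated fraction, divided by cells plated. Human CD235a staining and size cutoffs may not carry over, so I will validate canine gates against cytospins and exclude free nuclei. Meanwhile, their figure describes day 8 in IMDM, and I will note that the medium may be depressing it.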